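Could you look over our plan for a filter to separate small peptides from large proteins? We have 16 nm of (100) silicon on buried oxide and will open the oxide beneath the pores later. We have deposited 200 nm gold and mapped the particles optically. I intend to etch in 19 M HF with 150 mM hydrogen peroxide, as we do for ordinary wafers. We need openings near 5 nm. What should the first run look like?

Lower the peroxide to about 20 mM and keep your HF concentration. At 150 mM, gold that reaches the oxide can move along the film, carving slits under 10 nm wide but up to micrometers long. An excess of HF does not prevent this, and slits would change what your filter passes.

Prepare fresh water, 49% HF and 30% peroxide at 160:320:1 by volume. Cover exposed backside oxide, then apply 10–20 µL per small chip for about 60 seconds. Small skin exposures can be lethal, so follow full HF precautions.

Your particles far exceed 1.1 times the film thickness, so they should detach and leave 4–5 nm pores. This guidance rests on qualitative evidence from 18 nm films, so confirm it on a spare chip. Search SEM fields several micrometers across, and halve the peroxide at unchanged HF if you find slits. Under differential interference contrast, look for circular oxide undercuts about 200–300 nm wide, which mark round through-pores. Count those, and size the pores by TEM before filtering anything.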